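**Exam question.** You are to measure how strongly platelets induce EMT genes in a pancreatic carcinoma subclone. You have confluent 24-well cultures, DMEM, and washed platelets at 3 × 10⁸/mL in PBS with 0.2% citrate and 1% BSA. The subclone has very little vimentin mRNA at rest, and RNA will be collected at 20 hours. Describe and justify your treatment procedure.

**Model answer.** A high baseline could compress the fold change, but this subclone starts low.

The difficulty is that the inducing agent is held in check by one solution and used in another. Lifting an inhibition at the moment of mixing can start a reaction before the intended partners meet, so the assay understates what they could achieve together.

Citrate restrains platelets by binding calcium, and DMEM restores it at about 1.8 mM. This probably allows nonspecific activation before contact with the subclone. Medium calcium can thus make a strong responder appear weak.

I would replace the medium and, immediately before adding platelets to 2 × 10⁷/mL, add EGTA at 0, 1, 1.5, 2, 2.5 or 3.5 mM. A series is needed because the useful range is narrow and has been established in only one line: near-equimolar EGTA, at 2 mM, boosts vimentin induction, whereas above 3 mM little remains. Every concentration would have matching buffer and 20 ng/mL TGF-β wells. After rinsing off the platelets and extracting RNA, I would report induction without EGTA and at the most effective concentration that preserves baseline, TGF-β response and attachment.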